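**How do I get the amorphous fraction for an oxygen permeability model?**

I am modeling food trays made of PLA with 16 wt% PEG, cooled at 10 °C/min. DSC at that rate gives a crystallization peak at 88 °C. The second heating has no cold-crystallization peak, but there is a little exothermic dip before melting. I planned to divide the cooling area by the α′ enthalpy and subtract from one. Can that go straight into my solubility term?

**Best answer:** PLA containing PEG can solidify as α even below 100 °C, then pick up enough α′ while reheating to produce your dip. Neither observation identifies the trays' crystals, so give each scan its own assignment.

For cooling, provisionally take α. Divide the running integral, per gram of PLA, by 45.7 + 0.74T − 0.0011T² J/g (T in °C). One minus the maximum is your PLA's amorphous fraction. Using α′ could turn a true 70% amorphous into about 60%, understating solubility. Diffraction support is narrow, so X-ray a tray.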